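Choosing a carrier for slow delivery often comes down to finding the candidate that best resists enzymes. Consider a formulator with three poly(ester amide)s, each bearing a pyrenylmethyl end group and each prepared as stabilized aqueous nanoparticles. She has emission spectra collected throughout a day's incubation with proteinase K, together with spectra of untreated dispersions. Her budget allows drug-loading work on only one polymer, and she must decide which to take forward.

The choice rests on when each spectrum changes. For every time point, calculate R = I(387 nm)/I(376 nm), the third band over the first, and plot R(t) − R(0). Although these particles can hold hydrophobic drugs, their labels start at a water-like R of about 0.61. Degradation raises it to around 0.67–0.69, so searching for a decrease misreads the experiment.

Check that the rise is absent from untreated dispersions, then locate each maximum. Under matched conditions, the polymer that peaks last is the slowest to degrade and is the one to take forward. If a curve is still climbing, extend the run.

Final values make a poor basis for selection. After peaking, R can sink to about 0.65, so a quickly digested carrier may resemble one that has barely begun. Nor is the peak time a carrier lifetime, since particles remain at that stage.

This behaviour is established for few polymers. Verify its direction for each candidate with 2 mM NaOH for 24 hours at 37 °C, and support the ranking with light scattering.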